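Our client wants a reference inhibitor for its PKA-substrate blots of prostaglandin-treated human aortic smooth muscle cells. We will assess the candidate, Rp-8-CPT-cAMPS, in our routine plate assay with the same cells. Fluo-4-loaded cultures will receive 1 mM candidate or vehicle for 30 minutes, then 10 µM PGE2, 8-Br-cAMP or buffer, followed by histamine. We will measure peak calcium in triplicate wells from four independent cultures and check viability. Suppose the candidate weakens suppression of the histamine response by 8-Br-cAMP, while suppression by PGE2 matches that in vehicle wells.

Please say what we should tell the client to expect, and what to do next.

The tempting reading is that the candidate fails against PGE2 and will therefore fail on the client's blots. That assumes calcium suppression tracks overall PKA-substrate phosphorylation, which this assay does not establish.

An inactive or impermeant compound is unlikely, because it weakened the effect of 8-Br-cAMP in the same cells. General toxicity or interference with Fluo-4 would also struggle to explain that selectivity, and should appear in the viability check or the wells given candidate and buffer. PGE2 could suppress calcium independently of PKA, but the result does not require that, and such a route would not stop the candidate from reducing phosphorylation.

The more persuasive explanation lies in how the inhibitor works. It competes with cAMP at the regulatory subunits, so its success depends on the local cAMP concentration. PGE2 at 10 µM is probably saturating and may deliver far more cAMP than necessary to a small pool of PKA near the calcium machinery. That pool could escape inhibition while PKA elsewhere, seeing less cAMP, is substantially blocked. A diffusely distributed analogue such as 8-Br-cAMP would be easier to oppose. Because a lysate blot samples substrates throughout the cell, many bands could fade while calcium suppression remains complete. The main risk is therefore rejecting a useful inhibitor on the wrong endpoint.

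Tell the client that the candidate will probably reduce PGE2-induced substrate phosphorylation, perhaps partially and unevenly across bands, although this remains an inference. Before designating it the reference, run their blot on cells pretreated for 30 minutes with 1 mM candidate or vehicle, then given buffer, 8-Br-cAMP or their prostaglandin at the dose and time they use. Accept it if the prostaglandin-induced bands fall reproducibly across independent cultures, even though the calcium response was unchanged.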